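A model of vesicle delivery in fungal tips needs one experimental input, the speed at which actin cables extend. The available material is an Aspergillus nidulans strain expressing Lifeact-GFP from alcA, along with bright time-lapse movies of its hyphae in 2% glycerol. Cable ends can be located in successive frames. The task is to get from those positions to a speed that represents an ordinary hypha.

Measured speed is v = ΔL/Δt for a cable carrying Lifeact. Bound Lifeact both lights up and stabilizes actin, so v approaches the native speed only as expression falls. Glycerol already supplies enough to cut v about sixfold.

Expression must therefore drop further while remaining visible. Threonine induces alcA and glucose represses it, and together they can reach that level. Regrow and film in minimal medium containing 2% threonine plus 0.01% glucose, then recalculate v. Support for this recipe is thin, so check for residual slowing against a separate, glycerol-grown GFP-tropomyosin strain.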